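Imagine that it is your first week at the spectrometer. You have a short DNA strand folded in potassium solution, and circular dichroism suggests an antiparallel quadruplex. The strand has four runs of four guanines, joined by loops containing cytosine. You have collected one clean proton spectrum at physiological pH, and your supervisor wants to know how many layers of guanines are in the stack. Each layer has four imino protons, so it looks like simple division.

Take that folded sample through a range of pH values, including several below 6, before you answer.

Here is why. Two loop cytosines can pair and lie on an end quartet. Pairing lifts their pKa above the free value of about 4.2, so they may gain and lose a proton even near neutrality. If that happens over microseconds to milliseconds, the four iminos underneath can broaden into the baseline. You see twelve protons, and you call a four-layer stack three. Chilling is no dependable cure, because the motion can persist below zero.

First, settle the folding. Start with 20 mM potassium phosphate and 30 mM KCl, as extra salt can add broad background after an acidic quench. Compare fast and slow cooling at about pH 5.8 and 7.2, and keep the preparation that best favors your conformer.

Second, record at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Never reanneal along the way, or you will change the mixture.

Third, check that resolved aromatic signals give constant conformer ratios. Iminos that leave and return within a steady fingerprint suggest local exchange. A fresh set of peaks suggests another fold, whose count you cannot carry back to pH 7.

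Fourth, choose the fullest spectrum, probably an acidic one. Alkaline points are only support, since solvent exchange removes iminos too. Divide one conformer's total Hoogsteen imino area by four times its average resolved one-proton area. Use areas, because four protons can share one peak.

Finally, check yourself. Fewer H5–H6 TOCSY cross-peaks than cytosines warns of exchange or overlap. Moving guanine H8 shifts locate the affected layer. Cyclic H1–H8 NOEs confirm each quartet, with site-specific nitrogen-15 labels to sort out overlap.

This explanation is inferred from narrow evidence. Your fold may have a different pH window or none, and the series is how you find out.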